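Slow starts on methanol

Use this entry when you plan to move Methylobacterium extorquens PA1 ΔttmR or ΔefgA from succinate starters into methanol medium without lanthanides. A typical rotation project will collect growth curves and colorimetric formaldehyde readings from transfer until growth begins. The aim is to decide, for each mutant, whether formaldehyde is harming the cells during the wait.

The usual first move is to spin down some culture and test the liquid. Expect both mutants to lag and release excess formaldehyde, which establishes neither buildup nor harm. After a switch from formate, ΔttmR reaches several times the wild-type external level with a normal internal pool and normal viability, whereas ΔefgA accumulates formaldehyde and loses viability. Measure both pools after succinate too.

1. Run wild type alongside the mutants, with matching starter histories, because methanol acclimation changes release. Inoculate at an OD600 of 0.2 to provide enough biomass.
2. Sample repeatedly through the lag, since one sample can miss the peak. Each time, centrifuge 5 mL at 16,000 × g. Draw off the supernatant for its own assay and keep the pellet, which holds the pool that matters most.
3. Measure viability at the same times, because turbidity also counts dead cells. Count colonies, or incubate 100 µL culture with 100 µL BacTiter-Glo for 5 minutes and read luminescence. The two agree in PA1.
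4. Take up the pellet in a little 25 mM Tris-HCl, pH 8.0, containing 150 mM NaCl. Record the volume for the calculation.
5. Break the cells with five 1-minute rounds of bead-beating, each followed by 2 minutes on ice to limit heating. Spin away debris, which scatters light.
6. Combine 50 µL lysate with 50 µL of 34 mM Purpald. After 20 minutes, add 33 mM periodate and read at 550 nm. Treat standards identically so that their color is comparable.
7. Correct for dilution by calculating internal concentration as lysate concentration × resuspension volume ÷ total cell volume.
8. Add known formaldehyde to one lysate to verify recovery. Estimate carryover as residual medium volume × external concentration, since trapped medium adds to the signal.
9. Compare each mutant with wild type. If its internal pool is raised and viability falls, record that toxicity is supported. If both are normal, record excess release and investigate other causes of the lag.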